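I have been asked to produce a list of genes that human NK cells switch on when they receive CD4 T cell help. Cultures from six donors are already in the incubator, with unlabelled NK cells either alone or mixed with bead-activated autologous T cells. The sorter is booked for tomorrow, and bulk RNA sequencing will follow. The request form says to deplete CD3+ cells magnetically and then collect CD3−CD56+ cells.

My gene list depends on which cells reach the tube. NK cells can acquire CD3, and apparently some CD4, by touching activated T cells. Since help also requires contact, the requested sort would probably discard responders and flatten the expression differences. The magnet could remove them too, so I will omit it.

It is too late for a tracking dye. I will separate conjugates with EDTA and pipetting, gate live singlets tightly, and collect CD56+ cells that express NKp46 or CD16. I will keep cells with dim CD3 or CD4 and reject those matching the T cells' brightness, using the same scheme for controls.

Real T cells would create false hits, so I want at least 95–98% NK cells on reanalysis, with under about 0.5% T cells or conjugates.

Both this gate and the expected expression bias rest on reasoning that I need to check. I will collect some CD3-dim cells separately, confirm microscopically that they are single, and compare CD5, CD4 and CD40LG RNA against sorted T cells. Low levels would support transferred protein.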